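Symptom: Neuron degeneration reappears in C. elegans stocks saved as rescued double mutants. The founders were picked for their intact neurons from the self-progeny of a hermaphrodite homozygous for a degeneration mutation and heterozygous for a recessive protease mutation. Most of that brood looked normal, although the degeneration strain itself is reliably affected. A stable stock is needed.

Score genotyped protease heterozygotes in the degeneration background first, beside single-mutant controls of matching age and rearing temperature. An allele that is recessive elsewhere may suppress this trait in one copy, and only this check will tell you whether yours does.

If heterozygotes keep their neurons, expect three rescued worms per affected one, with only a third of the rescued worms homozygous. Picking by appearance then mostly selects founders whose offspring segregate. Plate about a dozen rescued hermaphrodites singly, let them lay eggs, genotype each mother by PCR and keep only the broods of homozygotes.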